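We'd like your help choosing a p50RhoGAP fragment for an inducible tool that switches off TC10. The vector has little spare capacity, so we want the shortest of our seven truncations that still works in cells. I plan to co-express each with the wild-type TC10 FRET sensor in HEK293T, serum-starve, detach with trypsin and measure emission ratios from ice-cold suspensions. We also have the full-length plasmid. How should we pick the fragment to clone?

Make the choice in unstarved cells fixed on their plate. In HEK293T, that preparation leaves the TC10 sensor near the top of its range. Your proposed suspensions put it at the bottom before any GAP has acted, so useful and useless fragments would look alike, and you might discard the very one you need.

Seed onto poly-L-lysine-coated plates and transfect the sensor by itself, with each truncation, and with full-length p50RhoGAP. Keep the cells in their normal serum-containing medium. At 48 hours after transfection, apply 1.0% formaldehyde in PBS for 15 minutes, rinse twice with PBS and measure the wells right away.

Work out acceptor emission over donor emission for each condition. p50RhoGAP lowers this ratio in fixed monolayers, so it gives you both a positive control and a yardstick for the fragments. Compare each fragment's decrease from the sensor-only wells with the full-length decrease, and build your inducible vector around the shortest one that keeps the effect.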